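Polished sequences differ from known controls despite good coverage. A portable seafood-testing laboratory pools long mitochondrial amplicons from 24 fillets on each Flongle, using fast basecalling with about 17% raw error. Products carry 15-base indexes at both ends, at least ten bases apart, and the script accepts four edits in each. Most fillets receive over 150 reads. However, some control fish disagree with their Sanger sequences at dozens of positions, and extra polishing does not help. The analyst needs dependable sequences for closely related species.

**Likely cause.** The script is assigning reads to the wrong fillets. Heavy tag damage, indels and chance matches in flanking DNA can defeat even well-spaced indexes. The resulting mixtures can push consensus error from tenths of a percent to a few percent.

**Fix.** Lower the limit to two edits and require a match at both ends, adjusting primer tolerance separately. You may lose more than half the reads. After quality and length filtering, retry fillets with fewer than 30 reads at three edits. Resequence those still short, targeting at least 100, and do not return to four. Screen each bin against local references, since other fish from the pool point to crossover. Then rebuild and polish.

**Check.** Controls should approach 0.1–0.2% error. Subsample their reads repeatedly at several depths, and increase sequencing if accuracy has not flattened at your usual coverage. Support for the exact thresholds is limited, so include unused index pairs and keep the tolerance below the setting where their share of reads climbs sharply.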